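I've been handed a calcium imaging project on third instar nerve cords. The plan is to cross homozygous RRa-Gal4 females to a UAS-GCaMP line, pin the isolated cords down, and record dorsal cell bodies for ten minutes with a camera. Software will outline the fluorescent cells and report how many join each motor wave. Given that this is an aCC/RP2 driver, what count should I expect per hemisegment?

Most people would fret about muscle contractions shifting the image, but isolated cords have no body wall to pull on them.

What bothers me is that the expected count comes from the driver's description. Coverage can change with cell type and age, and a cell that a tool fails to reach gets no credit for what it does. A reporter for activated heart fibroblasts agrees well with the protein ten days after an infarct, yet misses most such cells at four days, probably because it is slow to appear. A pattern at one stage doesn't vouch for another.

If RP2 lacks the indicator, I'll count one cell where I expected two, and might decide that RP2 sits out the waves. That is plausible, because in third instars a single RRa driver-GFP chromosome can label only aCC (muscle 1), with RP2 (muscles 2, 9 and 10) appearing at two copies. Other labs' findings are mixed, and homozygosity doubles the reporter too, so I can't be sure how GCaMP will behave.

I'll provisionally expect just aCC from this cross. For RP2, I'll put the driver in both parents so that the imaged larvae are homozygous. First I'll stain both genotypes for GFP and HRP, score the four muscles, and look for RP2 posterior to aCC in each hemisegment.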